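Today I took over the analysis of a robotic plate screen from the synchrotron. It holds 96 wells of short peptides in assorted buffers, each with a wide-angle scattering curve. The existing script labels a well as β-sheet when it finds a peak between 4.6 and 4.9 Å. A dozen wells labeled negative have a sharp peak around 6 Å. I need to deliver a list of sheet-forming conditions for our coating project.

First I will move those dozen wells from "negative" to "unresolved" and send them for infrared. The script cannot exclude β-sheets, because some fibril lattices give no strand reflection. A 6 Å peak might instead measure sheet stacking, tighter than the textbook 8–12 Å. I will remake each condition in D₂O without trifluoroacetate, keeping concentration, acidity, counterion and age unchanged. Wells with a strong, narrow band near 1620 cm⁻¹ and fibrils under cryo-electron microscopy join my list as differently packed sheets. The 6 Å peak alone earns no well a place.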